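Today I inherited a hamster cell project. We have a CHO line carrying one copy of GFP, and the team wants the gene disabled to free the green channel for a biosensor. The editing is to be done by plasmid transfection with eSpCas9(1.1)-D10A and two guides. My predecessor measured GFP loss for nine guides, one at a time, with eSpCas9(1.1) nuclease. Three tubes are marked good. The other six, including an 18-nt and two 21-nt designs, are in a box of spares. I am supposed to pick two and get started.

Screen pairs with the nickase itself, and put the spares back in. That matters more than anything else I do here. Those labels describe an enzyme that needs both RuvC and HNH, whereas mine uses only HNH. Whether for that reason or because a strong partner helps, a feeble nuclease guide can belong to the best pair. Being 18 or 21 nt long does not disqualify it either.

First I will map all nine and write down each combination on opposite strands, PAMs pointing outward, no more than about 100 bp apart. I want several partners per guide so that one bad match does not condemn it.

Next come three independent transfections of every combination with eSpCas9(1.1)-D10A. I will add non-targeting wells and nickase wells for each guide alone, topping up to the same DNA mass. Lone nicks should barely affect GFP, so those wells cannot tell me which guides are best. My transfection marker had better be red.

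Around day 3 I will count red cells, and around day 10 GFP-negative cells. Each well gets the value (GFP-negative fraction − non-targeting background) / red fraction. I will order the pairs by that value and call anything within replicate scatter a tie. A guide leaves only if every pair containing it is plainly beaten.

Then I will rerun the front-runners and sequence a product covering both nick sites, expecting mainly deletions. The strongest pair that repeats wins, with predicted off-targets in the hamster genome deciding a draw. Should nothing work well, I will compare ordinary or Sniper D10A before designing more. Sniper may suit the short guide, at some cost in specificity.

The evidence for rescue is narrow and comes from human cells. I cannot count on it in CHO, with two dead guides, or with a mismatched 5′ G. My own plate will have to tell me.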